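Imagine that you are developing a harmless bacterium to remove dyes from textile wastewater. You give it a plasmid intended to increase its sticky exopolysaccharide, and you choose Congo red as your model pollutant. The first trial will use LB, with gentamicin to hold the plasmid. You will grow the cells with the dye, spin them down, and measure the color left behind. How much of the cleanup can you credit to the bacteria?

From that trial, you cannot tell. Gentamicin precipitates Congo red in LB, and your centrifuge removes precipitated dye along with anything the bacteria have captured. We know this from everyday experience with Pseudomonas aeruginosa assays, without a controlled comparison, but you are mixing the same ingredients, so expect it with your organism too. Use gentamicin while you maintain the strain. Then run the removal trial, the empty-vector control and the cell-free dye control without it, and calculate removal against that cell-free control.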